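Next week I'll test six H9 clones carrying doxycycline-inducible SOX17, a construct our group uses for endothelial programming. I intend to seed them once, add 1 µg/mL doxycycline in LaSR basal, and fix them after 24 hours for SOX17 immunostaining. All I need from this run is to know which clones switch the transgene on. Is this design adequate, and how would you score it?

Seeding once in one medium becomes a problem when you judge a factor by how much endothelium it makes, since day 2 replating or a different base medium can greatly change conversion. Your readout is the induced protein itself at 24 hours, and you are scoring no conversion. The design is adequate as it stands.

1. Seed all six clones at the same density on your usual coating, with enough wells for duplicate induced and uninduced samples. Include parental H9 cells to establish background staining.
2. Once the cells have attached and recovered, change to LaSR basal. Add 1 µg/mL doxycycline to the induced wells and an equal volume of vehicle to the others. Treat the parental cells in the same way.
3. At 24 hours, rinse the wells and fix them in 4% paraformaldehyde for 15 minutes at room temperature.
4. Permeabilize, block and stain for SOX17 with your established antibody protocol. Counterstain the nuclei with DAPI.
5. Image several fields per well at preset positions. Use one exposure for every sample, chosen so that the brightest nuclei are not saturated.
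6. Outline the nuclei from the DAPI channel and measure SOX17 intensity within them. Set the positive threshold from the parental cells and apply it to all clones.
7. For each clone, tabulate the percentage of positive nuclei and their median intensity, with and without doxycycline.

A responsive clone will show clear nuclear SOX17 with doxycycline and little without it. Staining above parental background in untreated wells suggests leaky expression, while a mixture of bright and dark nuclei after treatment indicates uneven induction. Report which clones switch on, and expand those with strong, uniform induction and low background.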